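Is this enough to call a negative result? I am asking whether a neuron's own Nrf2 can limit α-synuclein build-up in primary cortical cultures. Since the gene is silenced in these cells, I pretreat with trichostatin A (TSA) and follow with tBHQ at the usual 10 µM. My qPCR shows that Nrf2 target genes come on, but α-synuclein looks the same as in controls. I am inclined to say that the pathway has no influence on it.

Not yet, because tBHQ can give exactly this pattern even when Nrf2 is able to lower α-synuclein. At around 10 µM it starts to stress and kill cortical neurons. Oxidative stress encourages aggregation, so the drug may be undoing its own benefit. That mechanism is unproven, and the evidence is too thin to exclude a small tBHQ effect, but your target genes cannot tell you whether the cells are being harmed.

Select your activator by how little stress it causes for a given amount of Nrf2 activity. Expose astrocytes and, separately, astrocyte-free neurons for 8 hours to tBHQ (1, 10 and 50 µM) or CDDO-TFEA (5, 50 and 250 nM). Read activity as Srxn1 mRNA in the astrocytes, because repressed neurons won't respond. Read stress as Jun mRNA in the neurons, and count survivors in sister wells at 24–48 hours. Then compare doses with equal Srxn1 induction. Expect 250 nM CDDO-TFEA to rival 50 µM tBHQ without raising Jun or killing cells, but verify that, since it too is an electrophile.

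Now repeat with 1 µM TSA for 8 hours and your chosen activator for 24. α-Synuclein should drop only with both drugs, and not in Nrf2-knockout neurons.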